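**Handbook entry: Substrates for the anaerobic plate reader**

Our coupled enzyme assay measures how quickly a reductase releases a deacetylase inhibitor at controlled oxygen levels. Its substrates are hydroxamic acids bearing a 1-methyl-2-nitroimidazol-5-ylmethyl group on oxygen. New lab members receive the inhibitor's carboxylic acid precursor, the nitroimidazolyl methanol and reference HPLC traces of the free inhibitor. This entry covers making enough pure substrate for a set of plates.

Most people would first turn the alcohol into an alkoxyamine through N-hydroxyphthalimide, intending to couple it to the acid. Avoid that route here, because this particular alkoxyamine is unstable. How and how fast it decomposes are not established, so speed and ice are no assurance. **Install the mask on the finished hydroxamic acid.**

1. **Boc-protect any amine and indole nitrogens.** They could otherwise compete for the alkylator. Once they are blocked, O-alkylation works well.
2. **Form the hydroxamic acid.** Give the acid one hour at room temperature with 1.5 equivalents of carbonyldiimidazole in dry THF to activate it. Follow with 2 equivalents of hydroxylamine hydrochloride for 18 hours. Plan on 50–65%.
3. **Turn the alcohol into its chloride.** This supplies the leaving group. Use a hood and suitable gloves, because the product is a potent alkylator.
4. **Generate the anion.** Use 1.0–1.1 equivalents of sodium hydride in dry DMF at −5 °C for 20 minutes. This combination can undergo thermal runaway, so work small and never heat it.
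5. **Attach the mask.** Introduce 1.0–1.1 equivalents of chloride, let the flask reach room temperature, and stir for 18 hours. Plan on 70–85%.
6. **Inspect the LC-MS.** One mask adds 139 Da and two add 278 Da. Cut back both reagents if the latter appears.
7. **Deprotect and purify.** About an hour at room temperature in dichloromethane with trifluoroacetic acid and triisopropylsilane removes Boc. Plan on 50–60% after reversed-phase HPLC, or 20–30% from the protected acid.
8. **Prove the linkage.** Look for an oxygen-bound methylene by carbon NMR and a negative ferric chloride test, since mass cannot exclude the N-alkyl isomer.
9. **Check for free inhibitor by HPLC.** Traces cause inhibition in aerated wells and understate selectivity.

Pilot every new scaffold. The yields derive from one cinnamic substrate, the equivalents are starting points, and other bases might do better.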